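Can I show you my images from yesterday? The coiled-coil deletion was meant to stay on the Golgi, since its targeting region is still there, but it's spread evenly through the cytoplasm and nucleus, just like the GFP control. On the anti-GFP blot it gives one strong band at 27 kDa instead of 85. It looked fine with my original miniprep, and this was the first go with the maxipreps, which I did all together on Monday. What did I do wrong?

Most likely the tube labelled as your deletion maxiprep contains the GFP control plasmid. GFP alone is 27 kDa and spreads through the cytoplasm and nucleus, just as you describe. Since the miniprep worked and the maxis were done together, a swapped culture, column or label on Monday is the best bet.

The other possibilities are picking up the wrong tube at transfection or, less likely, growing a contaminating or rearranged clone. Cleavage of the fusion is a poor fit, because the same construct behaved before and you have no full-length band.

Here is how I would sort it out:

- Digest about 500 ng each of the suspect maxi, the original miniprep and the GFP control with enzymes that release the insert. The missing 58 kDa corresponds to roughly 1.6 kb, so the difference should be obvious on a 1% gel today.
- Include all of Monday's other maxis. If it was a straight swap, your deletion may be in the tube marked GFP, so look at yesterday's control cells and lane too.
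- If the maxi lacks the insert or looks mixed, retransform the good miniprep, pick a single colony and digest a little of the starter culture's DNA before scaling up. If the insert is lost again, use a strain such as NEB Stable at 30 °C.
- If the digest is correct, transfect the maxi and miniprep side by side and send the maxi for whole-plasmid sequencing. Golgi signal from both would point to a slip at transfection, while sequencing will catch a stop or frameshift that a digest misses.

Hold off using Monday's preps until they are checked, and keep what remains of the miniprep. Next time, label each flask, column and collection tube before starting, and make a glycerol stock of the verified clone. This is an easy slip to make, and it should only cost you a few days.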